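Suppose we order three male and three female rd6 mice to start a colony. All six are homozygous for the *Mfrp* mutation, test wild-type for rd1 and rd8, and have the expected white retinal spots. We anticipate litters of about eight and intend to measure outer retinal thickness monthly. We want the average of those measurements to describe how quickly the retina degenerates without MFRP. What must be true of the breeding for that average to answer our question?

The average describes MFRP loss only if no second degeneration is being inherited. Commercial rd6 mice can carry recessive *Pde6b* rd10, although how often is unknown.

Two carriers each transmit it with probability 1/2, so 1/2 × 1/2 = 1/4 of their pups are expected to be homozygous. These lose the outer nuclear layer by six weeks. If ordinary rd6 thickness is A and homozygote thickness is B, the expected litter mean becomes 0.75A + 0.25B, well below A.

Inspecting parents cannot prevent this, because carriers look like other rd6 mice. Nor can the rd1 assay, because it reads exon 7 and rd10 lies in exon 13. It follows that we must amplify exon 13 from all six founders, sequence c.1678C>T, and breed only those showing C alone on the coding strand.

The same arithmetic gives a backup for untested recessive alleles. Eight pups from two carriers include a homozygote with probability 1 − (3/4)^8, about 90%. We therefore use OCT at four and six weeks to look for severe thinning or detachment. A carrier paired with a noncarrier produces no homozygotes, so surveillance must continue in later generations.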